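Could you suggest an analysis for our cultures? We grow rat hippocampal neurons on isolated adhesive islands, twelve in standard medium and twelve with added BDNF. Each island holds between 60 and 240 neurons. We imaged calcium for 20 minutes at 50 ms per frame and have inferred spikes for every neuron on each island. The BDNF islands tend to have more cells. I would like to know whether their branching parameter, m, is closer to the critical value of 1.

A hasty result obtained by trimming all islands to the same neuron count could understate m, because the trimming would create a sampling problem that your data do not have. Multistep regression underestimates m when a fixed subset of a larger network is summed into slow frames. In that case you would measure how m depends on count and compare at one sufficiently large count. Your islands are isolated and every neuron is recorded, so your counts are the actual network sizes. Keep all the cells.

For each island, sum the spikes in each frame to get A(t). Regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. Use one lag range spanning several autocorrelation times, τ = −50 ms/ln(m).

Check stationarity by also fitting a line and an exponential with an offset. Reject a recording if the line beats the plain exponential, the offset more than halves the squared residual, or the two τ values differ by more than twice the smaller. Confirm that shuffling time flattens the slopes, then compare the media with one m per island.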